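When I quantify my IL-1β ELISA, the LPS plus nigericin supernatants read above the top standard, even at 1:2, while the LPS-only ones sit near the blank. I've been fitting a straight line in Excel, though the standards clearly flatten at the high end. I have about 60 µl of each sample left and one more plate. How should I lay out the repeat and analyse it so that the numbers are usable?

Dilute the nigericin samples much further and fit a four-parameter logistic (4PL) curve. Your biology looks right, since LPS alone releases very little IL-1β.

Assuming 100 µl wells, I'd set it up like this:

- Run seven fresh standards and a blank in duplicate, leaving 80 wells.
- Test each nigericin sample at 1:10, 1:50 and 1:250 in duplicate. Add 30 µl to 270 µl of assay diluent, then serially transfer 60 µl into 240 µl twice. This saves half your sample.
- Run LPS-only samples in duplicate at 1:4, using 55 µl plus 165 µl of diluent.
- Include two wells of culture medium at 1:4 to check background.

That fits nine sample pairs. If you have more, keep all three dilutions and run single wells.

Fit the 4PL in Prism, your reader's software or Excel with Solver, and check that the standards back-calculate to within 20% of nominal. Use only readings within that range and below the plateau, multiply by the dilution factor, and average dilutions that agree within about 20%. If corrected values rise with dilution, favour the more dilute in-range reading. Report anything under the lowest reliable standard as below the quantification limit, rather than zero.

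Refit your first plate before starting, because its LPS-only readings may already be usable, which would free up wells.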